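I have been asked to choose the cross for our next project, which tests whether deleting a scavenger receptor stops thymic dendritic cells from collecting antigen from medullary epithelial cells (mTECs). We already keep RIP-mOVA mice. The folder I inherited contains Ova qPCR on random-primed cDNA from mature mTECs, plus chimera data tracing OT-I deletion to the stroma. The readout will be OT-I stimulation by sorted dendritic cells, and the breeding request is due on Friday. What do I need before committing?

I should check Ova in every sorted antigen-presenting subset, strand by strand, before breeding. Neither the promoter nor those chimeras establishes restriction. Ordinary qPCR detects Ova in RIP-mOVA dendritic cells too, possibly because random priming also copies antisense RNA. If they really make OVA, that could mask an uptake defect. I'll reverse-transcribe separately with the reverse primer for sense and the forward primer for antisense, quantify against standards, and subtract no-primer background. The cross needs dendritic cells lacking sense RNA. Otherwise I'll consider RIP-OVAhi, whose signal stays in mature mTECs, although its antigen is secreted.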